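Detection often depends on one small, sturdy feature, which can persist when the rest of a specimen is ruined.

Consider DNA bound to the protein p53. The fixative glutaraldehyde reacts poorly with double-stranded DNA, so a detergent gel should separate the partners. Instead, short labelled DNA stays with mildly fixed assemblies and shows which ones bind it. Whether it is bonded or caged is unknown.

Fluorescent metabolite sensors in fly brains offer another example. Fixation ends metabolism, yet brains fixed briefly in the cold still reveal which genotype had more lactate, possibly because the sensor's shape is preserved. In either case, assuming erasure would forfeit a workable measurement.

**Worked case**

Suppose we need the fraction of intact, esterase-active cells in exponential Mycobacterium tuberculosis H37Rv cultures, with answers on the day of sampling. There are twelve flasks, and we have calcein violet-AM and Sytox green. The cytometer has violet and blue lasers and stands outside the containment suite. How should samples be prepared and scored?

The cells must die before they are read, and that invites the assumption that their labels will suffer too. The dyes here occupy the position of the labelled DNA or the sensor. Distrusting them, we might abandon cytometry or accept 60–70% live as its ceiling. Unlike the fly's built-in sensor, however, these reporters must be supplied while the cells are alive.

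Stained first, healthy H37Rv reads about 90–95% calcein-only and 0–5% Sytox-only after fixation, though the figures rest on one laboratory and the retention is unexplained. Dissolve a vial of calcein violet-AM freshly in 25 µl DMSO. Add 0.5 µl to 100 µl of dilute culture with 0.2 µM Sytox, and incubate for one hour at 37°C in darkness. Pellet at 2,900 × g for two minutes and resuspend in buffered 4% formaldehyde for 30 minutes, validating inactivation locally before anything leaves containment. When scoring, extend the live gate's Sytox edge around the whole stained, untreated live cluster.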